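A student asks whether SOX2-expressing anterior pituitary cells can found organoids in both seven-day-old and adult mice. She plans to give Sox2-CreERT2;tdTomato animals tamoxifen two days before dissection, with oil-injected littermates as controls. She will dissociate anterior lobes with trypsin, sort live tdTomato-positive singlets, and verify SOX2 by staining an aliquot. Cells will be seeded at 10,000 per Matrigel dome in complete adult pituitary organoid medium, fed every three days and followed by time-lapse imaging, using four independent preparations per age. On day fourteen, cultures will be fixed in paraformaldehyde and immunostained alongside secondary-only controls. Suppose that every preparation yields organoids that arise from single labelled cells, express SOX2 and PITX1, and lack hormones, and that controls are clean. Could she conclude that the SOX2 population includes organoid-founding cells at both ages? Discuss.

The claim requires only that some SOX2-expressing cells found organoids at each age, so the main issue is whether the label identifies the founders correctly. Tamoxifen induces recombination within roughly a day, leaving about another day for tdTomato to accumulate. Labelling may be incomplete, but missed cells cannot undermine a positive result. Lingering tamoxifen is similarly harmless, because recombination still requires CreERT2 expressed from Sox2, and the oil controls test for leakage.

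A labelled cell could lose SOX2 before dissection, particularly in the rapidly growing neonatal gland. However, two days allows only about one or two divisions, and the stained aliquot checks identity at sorting. For this to mislead, a small minority that had just lost SOX2 would have to account for all the organoids and then regain expression in every preparation, which is implausible.

Aggregation is another possibility. Ten thousand cells in a dome of roughly 30 µL lie about 140 µm apart, or more than ten cell diameters. Growing organoids could meet and fuse, but singlet sorting and time-lapse imaging establish their origin directly. Neighbours may supply helpful signals, although the claim does not require growth in isolation.

Adult medium might suit neonatal cells less well, and faster-growing cultures might deplete growth factors between feeds. Trypsin could also damage cells unequally at the two ages. These effects would distort a comparison of efficiency, but none is proposed, and every preparation yielded organoids. PITX1 supports pituitary identity rather than contamination by SOX2-positive neural cells, while the absence of hormones fits an undifferentiated state in expansion medium. Multipotency and long-term self-renewal are not being claimed.

She can go ahead as planned and, given those results, conclude with high confidence that the SOX2 population includes organoid-founding cells at both ages under these culture conditions. The risk of misidentifying the founders is small, and the remaining uncertainties chiefly affect how many organoids form.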